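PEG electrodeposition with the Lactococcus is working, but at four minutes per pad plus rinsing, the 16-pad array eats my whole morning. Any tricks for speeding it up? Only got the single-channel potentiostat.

Connect the pads together as one working electrode and deposit them in a single four-minute run. One channel is enough at constant potential.

1. Join the leads with a jumper strip. If pads need different strains, group them by strain and rinse only between groups.
2. Set the current range for about 16 times your single-pad current.
3. Use a counter electrode larger than the combined pad area, positioned evenly above the array to keep thickness uniform.
4. Try four pads first, then compare edge and center pads on the full array. Lengthen the run slightly if they're thin, or shorten it if gels bridge.

If every pad needs a different mix, try more PEG or mediator with a two-minute run, and use a rotary switch to save reclipping. If you use ferrocenedimethanol below 5 mM, raise it to that first, since cells may divert much of a weak oxidant supply. Set the new time by gel thickness rather than charge.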